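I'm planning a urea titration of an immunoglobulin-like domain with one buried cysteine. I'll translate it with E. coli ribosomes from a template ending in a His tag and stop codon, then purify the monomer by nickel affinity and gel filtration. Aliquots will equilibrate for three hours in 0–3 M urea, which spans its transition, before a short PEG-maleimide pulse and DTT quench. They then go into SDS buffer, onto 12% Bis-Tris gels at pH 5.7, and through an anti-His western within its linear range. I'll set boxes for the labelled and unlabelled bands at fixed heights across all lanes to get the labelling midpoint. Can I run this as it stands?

Fixed boxes only work if each species runs at the same height throughout the titration, so I start with whether urea could move the bands. It is uncharged, at most 3 M before dilution into sample buffer, and SDS should unfold a small domain regardless of its earlier state. I expect little effect on migration. PEGylated protein runs anomalously and somewhat broadly, but it should do so consistently across lanes.

The acidic gel makes me think of peptidyl-tRNA, which such conditions preserve and which would add bands with their own behaviour. However, this template has a stop codon, and the product is purified by nickel affinity and gel filtration. The sample should be released monomer, with no attached tRNA or ribosome to complicate it. One cysteine means one expected PEG adduct, and DTT ends the labelling before SDS exposes the remaining buried thiols.

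Next I consider the chemistry. Urea slowly forms cyanate, but three hours at these concentrations should cause little modification with ordinary fresh solutions at room temperature. That is also usually ample equilibration time for a small domain unfolding at such modest urea concentrations. Disulfide dimers could remove some reactive thiol, although starting from purified monomer at translation-scale concentrations makes that a small concern.

Could the readout distort the curve? PEG may change transfer efficiency, but a constant factor only rescales the labelled band, whose own transition remains available on a linear western. Transient opening during the pulse can also make labelling run ahead of equilibrium unfolding. The short pulse limits that, and the stated quantity is a labelling midpoint, which is what this measures.

I see nothing likely to defeat the design, and I am reasonably confident it can be run as it stands, fixed boxes included.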